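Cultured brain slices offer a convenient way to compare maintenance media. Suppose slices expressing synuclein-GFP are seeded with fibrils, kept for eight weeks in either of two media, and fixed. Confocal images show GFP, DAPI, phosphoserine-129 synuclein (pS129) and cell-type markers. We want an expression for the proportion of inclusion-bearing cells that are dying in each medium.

Inclusions lacking pS129 are uncommon in seeded reporter mice, but often adjoin pyknotic nuclei. Whether slices share this tendency needs checking.

Let P positive hosts include D pyknotic cells, and N negative hosts include E. Demanding pS129 yields D/P, whereas the complete proportion is (D + E)/(P + N), which is larger whenever E/N exceeds D/P. To obtain all four counts, find inclusions by their bright, condensed GFP before consulting the antibody.

Calculate this for each cell type too, since durable GFAP-positive astrocytes can fill the denominator as neurons vanish.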